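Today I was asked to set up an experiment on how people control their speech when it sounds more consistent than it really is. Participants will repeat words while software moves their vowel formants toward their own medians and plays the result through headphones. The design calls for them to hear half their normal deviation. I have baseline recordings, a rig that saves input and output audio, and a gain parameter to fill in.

Natural vowel deviations are so small that a real-time shifter's own errors can be comparable in size. Entering 0.5 will therefore probably remove too little. Even zero can leave roughly half, although that figure may not carry over to my rig.

I will pilot at zero and run both audio channels through a separate offline tracker. Using matched windows, I will compute each speaker's R: mean heard distance from the baseline median divided by mean produced distance, in F1–F2 cents. Only an R clearly under 0.5 would justify turning the gain up.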